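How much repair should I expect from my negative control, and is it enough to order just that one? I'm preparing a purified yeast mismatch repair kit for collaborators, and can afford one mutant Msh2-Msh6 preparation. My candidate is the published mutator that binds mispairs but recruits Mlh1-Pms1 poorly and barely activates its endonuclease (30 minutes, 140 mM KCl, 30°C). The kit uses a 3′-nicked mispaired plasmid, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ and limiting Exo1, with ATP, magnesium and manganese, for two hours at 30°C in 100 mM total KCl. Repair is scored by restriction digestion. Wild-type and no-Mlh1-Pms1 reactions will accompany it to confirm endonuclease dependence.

Once your mutant enters the tube, it finds the mispair and binds normally. RFC loads PCNA at the nick, and Mlh1-Pms1 is occasionally recruited. In the published assay, those rare encounters produced little cutting in 30 minutes at 140 mM KCl. You are giving them four times as long, at a salt concentration that favors weak protein and DNA contacts. Manganese also stimulates the endonuclease, and can let PCNA-activated Mlh1-Pms1 cut with little or no help from Msh2-Msh6.

Now consider what the plasmid needs. A single incision on the nicked strand, 5′ of the mispair, can give Exo1 its entry point. The mutant still sits on the DNA and may stimulate excision, after which polymerase δ fills the gap and restores your restriction site. That product stays repaired. Wild type may plateau early while the mutant keeps accumulating product, and the digest cannot tell you which arrived first.

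Limiting Exo1 does not guarantee a difference either. If excision is the slow step, it could hide a considerable defect in incision. The mutator phenotype is little reassurance, because repair in a cell must happen within a brief window after replication, whereas your nick can remain available throughout. And the no-Mlh1-Pms1 reaction could be perfectly blank while the mutant repairs well, since both mutant and wild type would use that same endonuclease.

I cannot give you a percentage, but I would expect substantial repair, possibly approaching wild type. A mispair-binding mutant such as Msh6-F337A fails at an earlier step and is a better candidate, although it too would look positive if manganese bypasses recognition altogether.

Before spending the money, run the kit with Msh2-Msh6 omitted, beside your two planned reactions. If repair stays near the no-Mlh1-Pms1 background, order Msh2-Msh6-F337A as your one preparation. If repair is appreciable, remove the manganese and raise the KCl toward 140 mM until repair depends on Msh2-Msh6, then place that same order. I would not buy the recruitment mutant as this kit's negative control.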